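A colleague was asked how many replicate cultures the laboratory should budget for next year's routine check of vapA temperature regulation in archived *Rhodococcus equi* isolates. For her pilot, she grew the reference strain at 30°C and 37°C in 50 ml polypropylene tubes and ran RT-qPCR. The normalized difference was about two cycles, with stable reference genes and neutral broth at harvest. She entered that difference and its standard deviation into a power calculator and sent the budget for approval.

Approving this budget could pay for extra replicates to detect a difference that the pilot itself had shrunk. Two cycles is at most about fourfold, whereas vapA should differ on the order of a hundredfold, or around seven to eight cycles. Growth in some plastics raises the 30°C level enough to explain that gap, and normalizing to stable genes will not remove it.

She should repeat the pilot with glass starters and three independent glass cultures at each temperature. Alongside them, she should grow several 30°C cultures in the original tube lot, keeping volume, shaking and harvest phase alike. The effect has been little studied, so this comparison is needed to tell whether her tubes are responsible.

For each gene, she can take Q = A^(30°C glass Cq − sample Cq), using its measured amplification factor A, and divide vapA's Q by the references' geometric mean Q. The power calculation should use the difference and spread of the log-transformed glass values.

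The revised budget should cover glassware, or else testing of every plastic lot against glass, since next year's deliveries may behave differently.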